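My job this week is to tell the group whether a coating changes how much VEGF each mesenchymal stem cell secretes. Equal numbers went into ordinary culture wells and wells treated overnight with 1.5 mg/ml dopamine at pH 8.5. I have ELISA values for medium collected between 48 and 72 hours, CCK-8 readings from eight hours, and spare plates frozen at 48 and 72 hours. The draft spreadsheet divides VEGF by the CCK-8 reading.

The denominator needs attention first. On plastic that already supports growth, polydopamine alone helps cells attach but slows their division through contact. Coated wells tend to read higher for about 12 hours, then lower over 24–72 hours, because fewer cells accumulate. Their metabolic activity per cell stays similar.

An eight-hour reading would therefore credit the coated wells with extra cells during a period when they probably had fewer. I could report suppressed secretion where there is none. Dividing by the number seeded would err in the same direction.

I will measure DNA in the frozen plates and convert it to cell number with a standard curve, checking recovery of known DNA from coated wells. For each surface, I will divide the VEGF accumulated by the average of the 48-hour and 72-hour counts, and then by 24 hours, to approximate secretion per cell per hour.

Not every laboratory sees this slowdown, so our counts must decide. In the repeat, I will add EdU labeling and time-matched CCK-8 to check division and activity per cell.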